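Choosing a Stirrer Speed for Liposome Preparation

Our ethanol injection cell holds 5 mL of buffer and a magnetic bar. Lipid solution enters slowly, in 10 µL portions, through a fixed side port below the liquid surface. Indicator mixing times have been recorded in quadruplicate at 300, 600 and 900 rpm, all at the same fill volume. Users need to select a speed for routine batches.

1. Compare the recorded times directly by speed, because speed is the only setting that varies. Feed height matters when drops can fall through air, where a few centimetres can rival doubling the rpm. This port is fixed and submerged, so there is no fall to test.
2. Shortlist the speeds that mix quickly enough. Leave differences within replicate scatter unranked, since they may be noise.
3. Make liposomes at those speeds and choose by size, polydispersity and yield, because the quickest mixing need not give the best batch.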